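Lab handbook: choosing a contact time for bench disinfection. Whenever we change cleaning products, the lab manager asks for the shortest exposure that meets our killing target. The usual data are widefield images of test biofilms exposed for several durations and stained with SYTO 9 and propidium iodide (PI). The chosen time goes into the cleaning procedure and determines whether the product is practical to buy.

Examine the green cells at higher resolution before rejecting a contact time or a product. SYTO 9 persists at the cell margin despite PI, so damaged cells apparently devoid of nucleic acids can look live in widefield images. An adequate exposure may then seem too short.

1. Treat each green fraction as the most that could have survived among imaged cells, and each red fraction as the least damage, because empty cells fall into the green count.
2. Image candidate times and untreated and killed controls by structured illumination, which separates margins from interiors. Results elsewhere are mixed, so confirm the pattern for each product and organism.
3. Check for red shells enclosing green cells. If common, this extracellular staining biases counts in the opposite direction and voids step 1.
4. Compute I/(I+R+H), where I counts PI-negative green interiors, R red interiors and H hollow green rings. Repeat at every duration, because the share of rings may change.
5. Shortlist times using that fraction, and adopt the shortest that meets the target by colony count, because membrane integrity does not establish viability.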